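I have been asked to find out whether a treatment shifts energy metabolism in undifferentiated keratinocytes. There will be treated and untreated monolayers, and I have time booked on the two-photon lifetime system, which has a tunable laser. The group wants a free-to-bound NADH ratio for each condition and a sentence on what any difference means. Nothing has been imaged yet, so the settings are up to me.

My instinct is to call the fast decay free NADH and the slow decay bound. But what else is in these cells? Roughly a fifth of their protein is keratin, which shines in the same band at about 1.5 ns, a believable lifetime for bound NADH. If it contributes a fraction k of the slow amplitude, I get about (1 − k) times the true ratio, and I don't know k. Outlining mitochondria won't rescue me, because keratin overlaps them.

So my biggest decision comes before any fitting. Keratin's share grows sharply from around 780 nm, so I'll excite within 720–750 nm and detect at about 450–470 nm.

Next I need to locate that rise on our system. I'll record NADH, keratin, and a mixture from 725 to 810 nm, then do the same for the keratinocytes and some fibroblasts. Lifetimes that approach 1.5 ns in keratinocytes while staying short in fibroblasts would point to keratin. I'll pick one wavelength below the climb for every dish.

Then I'll fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the instrument response. Flat residuals won't prove there are only two emitters, and a third term is unlikely to pull keratin out.

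For the comparison, I'll plot distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), which repeats better than the separate components. The group can have a₁/a₂, labelled "apparent."

Could the treatment just change how much keratin there is? That could look metabolic even with short excitation, so I need an immunoblot of both conditions. If feasible, I'll also knock down keratin 5 or 14 alongside a non-targeting control. A shorter τm would suggest that keratin still contributes.

I mustn't turn that drop into a correction, since knockdown might also alter metabolism, pH, or viscosity. And if we later move to tissue, I'll repeat the checks, because this approach rests mainly on solutions and monolayers.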